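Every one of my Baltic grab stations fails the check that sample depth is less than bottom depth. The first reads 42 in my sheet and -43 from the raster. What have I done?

Almost certainly nothing is wrong with your samples. Your sheet gives depth as positive downwards, while the raster gives elevation, which is negative below sea level. The check asks whether 42 is less than -43, so it fails everywhere. Negate the raster values, for example with bottom_depth <- -elevation in R, and your first station becomes 42 m against 43 m, which is good agreement. Avoid abs(), because it would turn a point on land into a plausible depth. Keep your own values positive, as Darwin Core expects.

You will also need to loosen the check. A grab is taken on the seabed, so the two depths should be about equal, and a strict "less than" could still reject around half of your good stations. Test the absolute difference instead. I would start by allowing 5 m or 10 percent of the depth, whichever is larger, and tighten that if the agreement is good. Baltic tides are negligible, so most of the scatter will come from comparing a single sounding with a whole grid cell.

To confirm, plot your depths against the negated raster values and add a 1:1 line. The points should lie close to it. A steady offset of a few metres suggests that the sounder was reading from the transducer without a draught correction. Isolated large misses call for a look at the logged position, particularly for degrees and minutes entered as decimal degrees.

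Stations in archipelagos or on steep slopes may still disagree, or even fall on land, because the grid is too coarse. For those, see whether your depth lies within the range of the neighbouring cells, or try EMODnet Bathymetry, whose cells are about 115 m against roughly 460 m north to south for GEBCO. Where the position and field log hold up, keep your measured depth and note the mismatch.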